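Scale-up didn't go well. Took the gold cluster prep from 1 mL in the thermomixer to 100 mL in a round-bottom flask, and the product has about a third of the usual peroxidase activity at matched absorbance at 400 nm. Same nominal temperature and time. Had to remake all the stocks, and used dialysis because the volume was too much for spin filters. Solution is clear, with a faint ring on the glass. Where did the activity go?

My best bet is that dialysis left free ligand behind, since thiols block the gold surface and reduce blue TMB back to colorless. The faint ring is probably a minor loss, and matching absorbance already corrects for that.

Wash 0.5 mL through your usual spin filters and assay it beside the unwashed material and an old good batch at matched A400. Also spike some of the first filtrate into the good batch. If washing restores activity or the filtrate inhibits, dialyze further against 100 volumes with three or four changes, or use 15 mL spin filters.

If washing doesn't help, you probably made different clusters. A flask heats and mixes more slowly and has less air contact per mL, and A400 won't reveal the difference, so compare full absorbance and emission spectra. The other suspect is the stocks, particularly oxidized ligand or damp gold salt shifting the ratio. New stocks can also shift the reaction pH, and glutathione clusters are much more active when grown near pH 10 than in acid. If your recipe includes NaOH, check that you scaled it and that the mixture reaches its usual pH before heating.

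Run a 1 mL thermomixer prep with the new stocks and spin filter it. If it's poor, remake the stocks and check the pH. If it's good, blame the flask: use a preheated bath, stir hard during additions, and start timing when the liquid reaches temperature. Try 10 to 20 mL first, assaying samples along the way. If you need material soon, pool parallel 1 mL reactions.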